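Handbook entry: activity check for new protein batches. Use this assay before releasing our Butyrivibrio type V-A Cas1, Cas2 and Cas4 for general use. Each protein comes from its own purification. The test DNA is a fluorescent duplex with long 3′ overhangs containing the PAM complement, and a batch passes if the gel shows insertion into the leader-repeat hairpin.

1. Treat 10 nM duplex with about 5 µM Cas4 alone, with magnesium and DTT, for 30 minutes at 18 °C. Cas1 can stop Cas4 cutting, so premixing could fail good batches.
2. Confirm that shortened DNA survives, because free Cas4 can consume it.
3. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C, so that joining follows trimming.
4. Run an all-at-once tube alongside, because this order is supported in only one system and ours may differ.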